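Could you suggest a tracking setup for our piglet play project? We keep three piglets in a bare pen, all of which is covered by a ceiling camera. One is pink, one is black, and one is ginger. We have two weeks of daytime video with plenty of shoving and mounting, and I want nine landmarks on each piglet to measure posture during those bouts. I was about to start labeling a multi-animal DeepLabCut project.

Your piglets have three different coats, so identity can go straight into the landmark names. Create a single-animal project (`multianimal=False`) with 27 parts, such as `pink_snout`, `black_snout`, and `ginger_snout`, and label every piglet across plenty of play frames. This mode predicts every named point, whereas multi-animal mode drops points when sorting overlapping bodies, and more labels barely help. The evidence comes mainly from mice, so compare both modes on held-out play bouts, dividing correct points by all hand-labeled points.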